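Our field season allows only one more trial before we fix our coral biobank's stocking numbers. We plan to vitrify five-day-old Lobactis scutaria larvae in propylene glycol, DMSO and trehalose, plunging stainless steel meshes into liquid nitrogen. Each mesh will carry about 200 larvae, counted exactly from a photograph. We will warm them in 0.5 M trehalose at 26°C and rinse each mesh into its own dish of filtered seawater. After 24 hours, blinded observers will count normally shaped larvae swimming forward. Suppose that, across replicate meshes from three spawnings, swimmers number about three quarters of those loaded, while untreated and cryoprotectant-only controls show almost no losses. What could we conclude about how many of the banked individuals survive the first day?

The photograph fixes how many larvae enter the procedure, and separate dishes prevent mixing between meshes. Some larvae may fall off in the nitrogen or stick during rinsing. Those losses lower the yield, but they would also occur when the bank is used, so they belong in a stocking estimate. Dead larvae may dissolve overnight, which is harmless to the calculation because the denominator was recorded beforehand. Passive drifting is also unlikely to fool observers who require forward swimming.

The remaining assumption is that each swimmer represents a different loaded larva. Vitrified material is brittle, and thermal stress against steel, followed by osmotic swelling and rinsing, can break soft larvae apart. Coral planulae are ciliated over their surface and heal readily. A fragment can close its wound, round up and swim within a day, looking like a small but normally shaped larva. One individual could thus be counted twice or more, while another disappears entirely.

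For example, 150 swimmers from 200 loaded could be 150 intact survivors. They could equally be 90 intact larvae plus two pieces from each of 30 others, meaning that 60 percent of individuals are represented and only 45 percent remain whole. Neither control undergoes cooling and warming, so neither tests for this. Blinding and three spawnings would reproduce the same bias, and the total staying below the number loaded does not exclude it.

The result would establish about 75 swimmers per 100 larvae loaded, but individual survival could be lower. Fragmentation is a credible risk, although its frequency cannot be predicted confidently. In the remaining trial, photograph the larvae just after warming and at 24 hours, comparing their sizes with the cryoprotectant controls. Also warm some sparsely loaded meshes and follow their mapped larvae in individual wells, keeping any pieces together. Base stocking on the fraction of original individuals that yield a full-sized swimmer.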